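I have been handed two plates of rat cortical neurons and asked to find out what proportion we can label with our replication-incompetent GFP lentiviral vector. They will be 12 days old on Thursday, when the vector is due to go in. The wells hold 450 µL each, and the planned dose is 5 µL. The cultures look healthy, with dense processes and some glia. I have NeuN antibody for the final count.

A quick count after vector alone would understate how many of these neurons can be labelled. At this age their hyaluronan-rich coat appears to obstruct the particles, so I should digest it during exposure.

On Thursday I will make fresh bovine testicular hyaluronidase at 90 U/mL in complete medium. I will leave 295 µL in each well, add 150 µL of warm stock and then 5 µL of vector, and rock. That gives 30 U/mL, which must stay on for at least 48 hours before I restart twice-weekly one-third feeds. This dose should not detectably increase death, but much higher ones are toxic.

Since the supporting evidence is slim, I want sister wells at 0 and 10 U/mL too. I will check death with propidium iodide and Hoechst after three and seven days, and count GFP among NeuN-positive cells after seven. I will also compare neurites, because I cannot assume fine structure is preserved. Before starting, I must confirm that nobody needs intact perineuronal nets from these plates.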